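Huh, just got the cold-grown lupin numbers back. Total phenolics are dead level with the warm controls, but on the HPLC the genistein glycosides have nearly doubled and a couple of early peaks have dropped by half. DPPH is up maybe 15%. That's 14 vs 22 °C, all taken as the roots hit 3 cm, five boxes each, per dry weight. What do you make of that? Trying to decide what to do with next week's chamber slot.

It looks like a real shift in composition, which Folin can miss because rises and falls cancel. The early peaks could be precursors, and genistein glycosides are weak DPPH scavengers, so a small rise there is unsurprising. The catch is that your cold seedlings took longer to reach 3 cm, and matching stage doesn't guarantee matching chemistry, so age could explain it too.

I'd use the slot for a transfer experiment:

1. Germinate at 22 °C, then move half the boxes to 14 °C when roots reach 1 cm.
2. Sample both groups at 0, 24, 48 and 72 hours, and at 3 cm, keeping five boxes each. A quick rise after transfer would point to cold.
3. Extract roots and cotyledons separately, since their proportions may differ.
4. If seedlings within a box reach 3 cm days apart, count and extract early and late ones separately and compare temperatures within each group, since their phenolics and responses may differ.

Meanwhile, check the early peaks' UV spectra, and sum genistein across free, glucoside and malonyl forms to distinguish accumulation from interconversion.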